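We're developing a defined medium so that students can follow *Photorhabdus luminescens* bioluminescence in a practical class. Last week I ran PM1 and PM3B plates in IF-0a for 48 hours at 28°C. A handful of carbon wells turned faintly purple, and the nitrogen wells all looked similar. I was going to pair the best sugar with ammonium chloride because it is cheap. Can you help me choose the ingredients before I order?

Redo the screen in ammonium-free M9 salts before choosing anything. IF-0a is reported to restrict this bacterium's growth and respiration, so your ranking may miss good ingredients. Alongside the dye, add 0.05% w/v Casamino Acids for PM1 and 20 mM D-mannose for PM3B. Budget for organic nitrogen, since tested strains cannot use ammonium.

This advice rests on little evidence, so check whether IF-0a gives weaker color than M9 with identical cells, dye and both supplements. Then shortlist substrates that consistently beat the negative control, and confirm growth in flasks, because color only demonstrates respiration.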